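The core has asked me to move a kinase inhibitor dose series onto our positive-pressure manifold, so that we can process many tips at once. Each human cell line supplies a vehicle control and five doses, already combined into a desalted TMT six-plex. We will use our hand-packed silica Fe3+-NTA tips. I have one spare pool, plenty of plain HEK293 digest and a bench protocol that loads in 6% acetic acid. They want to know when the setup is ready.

The natural first move is to run the plain digest, see high phosphopeptide specificity and approve the setup. That would test the wrong material. A buffer that holds unlabeled phosphopeptides on the resin can let their TMT derivatives through, however the liquid is driven. The surviving dose curves would look convincing because all six doses suffer the same loss. Switching to TiO2 would not avoid the problem either.

I will instead use 0.5% acetic acid in water, about pH 3 and free of acetonitrile, for equilibration and loading. The harsh wash, 1% trifluoroacetic acid in 80% acetonitrile, comes after binding. A rinse with loading buffer, elution in 200 mM ammonium dihydrogen phosphate and desalting finish the job.

Approval must rest on the spare pool, especially as 0.5% is not a proven optimum. Half gets each loading buffer, and I will compare identifications, specificity and shared precursor areas. I will also collect everything unbound, dry it, desalt it and recapture it under mild conditions. First-pass area divided by the total from both passes gives me an upper estimate of recovery.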